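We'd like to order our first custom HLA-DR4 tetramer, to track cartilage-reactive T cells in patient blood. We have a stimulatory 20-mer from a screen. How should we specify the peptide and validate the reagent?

I'd order a 15 or 16 residue peptide containing the nine-residue binding core, with four native residues before it and two or three after. Map it first, because a 20-mer can bind in several registers and your T cells may see only one. Predict the core with NetMHCIIpan, test truncations on your responding cells, and confirm DR4 binding in a competition assay. Four is a cautious default, since the outer flanking residues can strengthen T cell responses, though your epitope may need fewer. Trim further only if both EC50 and maximal response hold, or if you need to exclude a second register from the tetramer. If cells are scarce, ordering the intact 20-mer is a reasonable gamble, provided it binds well and has one clear predicted core.

Specify the exact allele, such as DRB1*04:01 with DRA*01:01, and type patients at high resolution, since DR4 subtypes bind different peptides. Confirm restriction with anti-DR blocking and presenting cells sharing only that allele. Request over 95% purity and retain any citrulline, hydroxyproline or glycosylation present in the screen. Peptide-loaded monomers suit most projects, while a tethered peptide is better for weak, unmodified binders. Order PE and APC versions, plus matched CLIP and influenza haemagglutinin controls.

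Validate on a clone or line expanded with your peptide for about two weeks. Start with 10 to 20 micrograms per mL of tetramer for one to two hours at 37°C, then titrate. It should stain those cells while leaving an unrelated DR4-restricted line negative. Spike the positive cells into PBMCs to establish your detection limit, and confirm that tetramer-positive cells sorted from a patient respond to peptide and, ideally, processed protein.

In blood, expect only a few cells per million CD4 cells. Start with 20 to 30 million PBMCs, enrich magnetically, count events positive in both colours, and exclude dead, CD14 and CD19 cells. Save a pre-enrichment aliquot for calculating frequencies. Pretreating with 50 nM dasatinib for 30 minutes often helps with low-affinity autoreactive cells.

If the influenza control works but your responsive line won't stain, suspect register or affinity. Try another register, and use a CD154 upregulation assay to track patients meanwhile.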